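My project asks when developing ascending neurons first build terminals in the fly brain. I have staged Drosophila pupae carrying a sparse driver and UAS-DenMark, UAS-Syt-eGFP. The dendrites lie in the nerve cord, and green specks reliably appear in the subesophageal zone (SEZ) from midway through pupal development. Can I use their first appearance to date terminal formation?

You cannot date it yet. This reporter can give stray green SEZ staining with unrelated drivers, so even reproducible specks from a sparse line may not be terminals. Evidence for this is only qualitative, so check it in your pupae.

Cross the same stock to flies without Gal4. At each stage, stain and image those offspring beside your samples, using identical settings. Ascending neurons can truly end here, so take the earliest stage at which specks follow their axons in single sections and clearly exceed the range in matched controls.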